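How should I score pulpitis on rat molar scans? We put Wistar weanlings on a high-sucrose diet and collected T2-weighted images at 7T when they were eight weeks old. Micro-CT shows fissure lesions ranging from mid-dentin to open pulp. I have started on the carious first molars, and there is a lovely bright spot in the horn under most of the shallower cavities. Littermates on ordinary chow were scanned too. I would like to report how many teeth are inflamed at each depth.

Best answer: It is tempting to count those spots as edema, but open your littermate scans first. Sound horns are nearly always bright and look much like horns under moderate caries, so that rule would flag healthy teeth. Report horn-only brightness as indistinguishable from normal, leaving early pulpitis to histology. Then follow adjacent slices. Advancing inflammation widens the bright area through the coronal pulp without detectably raising its peak, while a dark patch at an exposure suggests severe inflammation. The evidence is limited, so check your scores against matched sections.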